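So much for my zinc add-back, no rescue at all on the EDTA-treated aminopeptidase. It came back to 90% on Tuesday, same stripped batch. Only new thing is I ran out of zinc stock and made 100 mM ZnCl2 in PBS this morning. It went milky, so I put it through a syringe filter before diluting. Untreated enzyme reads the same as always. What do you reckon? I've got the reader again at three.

Your zinc is almost certainly in the syringe filter. Zinc phosphate is very insoluble, which explains the milkiness in PBS. Strictly, ordinary PBS has only enough phosphate to precipitate about 15 to 20% of a 100 mM stock, so the filter explains only part of the loss. If you also diluted in PBS, that would have taken out the rest.

Make fresh 100 mM ZnCl2 (13.6 mg/mL) in water, adding dilute HCl dropwise until any haze clears. Zinc sulfate in water works too and dissolves more easily. Dilute in water, then add it to the enzyme using Tuesday's buffer, final concentration and incubation time. Start early enough to finish incubating by three.

On the plate, run stripped enzyme with no zinc and with fresh zinc at 0.3, 1 and 3 times Tuesday's concentration, since too much inhibits. Include untreated enzyme alone, with fresh zinc and with this morning's dilution. If the fresh stock rescues, you're done. If this morning's inhibits the untreated enzyme, suspect a dilution error giving excess zinc.

If nothing rescues and the untreated controls are fine, the stripped batch has probably deteriorated since Tuesday, as apoenzymes often do. Strip a fresh aliquot, remove the EDTA thoroughly and add zinc back the same day.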